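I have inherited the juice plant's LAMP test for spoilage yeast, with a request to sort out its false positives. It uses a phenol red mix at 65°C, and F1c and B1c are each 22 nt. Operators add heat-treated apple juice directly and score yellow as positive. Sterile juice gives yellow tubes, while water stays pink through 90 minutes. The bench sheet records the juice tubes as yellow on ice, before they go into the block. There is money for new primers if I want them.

My first thought is whether this needs shorter inner primers. Full-length FIP and BIP can give rise to products without template, and taking both stem segments down from their 5′ ends to roughly 12-17 nt often reduces that. But such background needs DNA synthesis, so it develops during incubation, and I would expect it in water too. These tubes are yellow before they are heated. Primer length cannot explain that.

The ordinary explanation fits. Phenol red reports the acid released during amplification, so the mix is only weakly buffered, and apple juice is acidic enough to change its color directly. I will leave the oligos as they are and fix the sample preparation.

First, I will measure the juice pH and add the usual volume to mix containing no primers. An immediate yellow color will confirm the cause.

Second, I will spin down the cells, discard the juice, wash the pellet and lyse it in water. That should remove most of the acid while keeping the yeast. I must avoid carrying over strong buffer, which could hide a real color change.

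Third, I will require every tube to be pink after the sample goes in. Anything already yellow is invalid and must be prepared again.

Fourth, I will take sterile juice and yeast-spiked juice through the whole procedure, alongside water and purified DNA controls. The spiked juice will show whether the preparation loses cells or inhibits the reaction.

Fifth, I will run about 20 negative juice samples from different batches and a dilution series of yeast in juice, to check specificity and establish the detection limit.

If some batches still shift the starting color, I will switch to a buffered mix with a fluorescent readout. Nothing here calls for spending the primer budget.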